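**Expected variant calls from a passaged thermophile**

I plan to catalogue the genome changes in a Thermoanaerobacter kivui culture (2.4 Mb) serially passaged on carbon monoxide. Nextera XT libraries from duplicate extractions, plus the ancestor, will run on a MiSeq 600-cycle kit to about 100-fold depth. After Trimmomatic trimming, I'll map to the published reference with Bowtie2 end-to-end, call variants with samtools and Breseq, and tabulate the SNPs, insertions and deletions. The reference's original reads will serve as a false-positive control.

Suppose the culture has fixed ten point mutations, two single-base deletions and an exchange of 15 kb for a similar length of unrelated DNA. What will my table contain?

If I imagine this table turning out wrong despite clean controls, where did I lose the information? The ancestor removes pre-existing differences, the duplicate extractions show reproducibility, and the reference reads expose spurious calls. None tests whether I can see DNA that the reference lacks, so the weak step would be mapping.

The small changes should survive it. Long MiSeq reads carrying one mismatch or a one-base gap align readily, and 100-fold depth is ample. Could Nextera's bias against AT-rich sequence hide one? Coverage will be uneven, but it would have to drop roughly tenfold at that exact site, which is unlikely for most positions.

The exchange is different. Reads from the incoming 15 kb have nowhere to align, and reads with substantial sequence on both sides of a junction will fail end-to-end alignment. The lost reads amount to only about 0.6% of the total, so my mapping rate will still look healthy. Samtools will make no call across the vacated region. Breseq does its own alignment and should flag about 15 kb of missing coverage, but it cannot build junctions to sequence absent from the reference. That will probably leave the gap as unassigned evidence outside its mutation list, or as a deletion if repeats flank it. Missing the incoming DNA is therefore the expected behaviour of this pipeline.

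My table will most likely contain the ten point mutations and two single-base deletions, with the exchange either absent or misreported as a simple 15 kb deletion. To recover it, I would inspect Breseq's missing-coverage evidence, assemble both the evolved and ancestral reads de novo, including the unmapped ones, and compare the assemblies. I would then confirm both junctions by PCR or long reads before attributing any adaptation to the twelve small changes.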